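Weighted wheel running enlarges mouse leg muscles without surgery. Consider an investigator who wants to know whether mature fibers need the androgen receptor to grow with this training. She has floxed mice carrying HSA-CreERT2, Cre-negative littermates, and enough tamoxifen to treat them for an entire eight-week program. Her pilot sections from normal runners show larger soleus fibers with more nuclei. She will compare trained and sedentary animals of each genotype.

The tamoxifen course must end before training begins. HSA-CreERT2 can be trusted as fiber-specific only while satellite cells are quiescent. Training activates them, and their progeny turn on the skeletal actin promoter as they differentiate. Any tamoxifen then present appears to delete the gene in these cells too, probably before they fuse. Impaired fusion can itself remove much of the growth response, weaken Akt signaling and protein synthesis, and increase fibrosis, so a progenitor defect could pass for a fiber defect.

1. Give both genotypes five daily doses on days −18 to −14, with wheel access starting on day 0.
2. Leave two weeks for clearance. This interval is precautionary, and a stable protein may take longer to disappear.
3. Withhold tamoxifen from day 0 until harvest.
4. Verify deletion in sedentary muscle. In runners, progenitors, added nuclei and infiltrating cells can supply transcript even when Cre has worked.
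5. Measure restored expression inside fibers by in situ hybridization. Estimate the unrecombined fraction of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sedentary and trained muscle. If much expression returns, normal growth is inconclusive.
6. Sort myogenic cells, including differentiating ones, around days 3–7 and test for recombination. Extend the washout if any is tamoxifen-dependent. This check matters because the evidence is indirect, comes from surgical overload, and is mixed across laboratories.
7. Assess growth by fiber cross-sectional area, since weight can rise without hypertrophy. Stain for embryonic myosin around day 7 to identify new fibers, which lose this marker quickly.

If added nuclei might conceal a phenotype, include a separate group dosed throughout training, and interpret it as deletion in fibers plus differentiating progenitors. A Pax7-CreERT2 group helps distinguish their contributions. Continuous dosing also suits experiments intended to target every myonucleus, whatever its origin.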